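The sensor HS1-M7A is meant to report free heme in living yeast. Its accepted baseline, however, comes from a laboratory strain whose faulty Hap1 regulator raises that pool. In strains with sound Hap1, the sensor is usually almost empty, and normal cells seem deficient.

Likewise, the yeast vector pESC-LEU carries a stray transfer RNA gene that reportedly reduces incorporation of a light-activated cross-linker, possibly through codon misreading. Real protein contacts can then be missed. Each workhorse brings genetics that nobody asked for.

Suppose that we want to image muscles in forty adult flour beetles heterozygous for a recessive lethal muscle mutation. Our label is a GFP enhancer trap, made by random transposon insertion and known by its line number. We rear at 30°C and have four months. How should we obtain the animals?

Once more, a stock chosen for one property is unexamined for others, and its defects could pass for our result. The trap may disable a gene, as Hap1 is disabled in yeast. If our mutation hits that same gene, labeled carriers may die, costing us months.

In beetles this is something to check. In Drosophila it is known: 109-30-Gal4 is a mutant insertion in *sickie* that fails to complement lethal sick^NP0608, turning an expected third of adults into about none. So map the trap by splinkerette PCR, run a small cross, and genotype the fluorescent adults. Expand only if mutation carriers survive, using their observed frequency. Otherwise, choose a label inserted in another gene.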